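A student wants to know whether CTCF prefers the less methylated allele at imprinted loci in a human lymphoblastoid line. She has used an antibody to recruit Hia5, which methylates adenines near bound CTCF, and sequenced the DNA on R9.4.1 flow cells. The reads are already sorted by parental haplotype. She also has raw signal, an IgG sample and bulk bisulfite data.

**Why could taking both marks from Megalodon's all-context model mislead her?**

The bound allele carries more 6mA, which alters the current and makes that model's CpG calls much less reliable. Her two alleles would be measured with unequal accuracy, so a difference could be created or concealed.

**How should she obtain the allelic comparison?**

She should call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate 6mA. For each haplotype, she counts calls with log-likelihood ratios ≥ 1.5 as M and those ≤ −1.5 as U, then calculates M/(M + U). She scores 6mA separately with nanoHiMe in windows of about 50 bp, tuning the cutoff against IgG from a stringent start of 32. Joining by read and position gives binding and methylation for each allele.

**Would good genome-wide agreement with bisulfite validate her calls?**

It would not, because unlabelled DNA dominates that comparison. Support for these callers is still narrow, so she should pool the alleles and examine correlations and mean signed differences separately inside and outside CTCF peaks.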